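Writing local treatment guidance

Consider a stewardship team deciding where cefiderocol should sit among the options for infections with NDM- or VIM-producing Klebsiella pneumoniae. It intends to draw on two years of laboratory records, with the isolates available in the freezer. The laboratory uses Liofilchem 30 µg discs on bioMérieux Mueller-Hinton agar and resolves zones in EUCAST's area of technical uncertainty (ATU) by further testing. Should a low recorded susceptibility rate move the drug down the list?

The ranking should wait until the resistant disc results have been confirmed. For these organisms and materials, about three quarters of isolates with zones below the ATU can be expected to test susceptible by commercial broth microdilution. Records that resolve only ATU zones may thus show some 30 percentage points less susceptibility, enough to change a recommendation.

Retrieve every resistant or ATU isolate that lacks a minimum inhibitory concentration (MIC). Test it in iron-depleted, cation-adjusted Mueller-Hinton broth or a validated commercial equivalent, with E. coli ATCC 25922 as the control. An MIC of ≤2 mg/L is susceptible, subject to current EUCAST breakpoints. The rate is then:

(Clearly disc-susceptible isolates + remaining isolates susceptible by MIC) / all isolates tested.

Until this is done, describe the recorded rate as a provisional lower estimate. Some small zones are resistant by both methods, so the guidance must never invite prescribers to presume susceptibility. Rank cefiderocol on the confirmed rate, name the testing method, and require that future resistant or ATU results remain pending until an MIC is available.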